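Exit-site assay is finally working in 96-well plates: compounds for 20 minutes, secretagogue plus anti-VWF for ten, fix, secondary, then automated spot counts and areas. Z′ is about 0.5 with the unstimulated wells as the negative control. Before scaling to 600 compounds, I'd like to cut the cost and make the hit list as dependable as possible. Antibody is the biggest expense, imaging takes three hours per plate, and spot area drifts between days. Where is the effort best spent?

Spend it first on a small pilot of antibody concentration and controls. Live anti-VWF traps the cargo you measure, so its concentration and timing can affect spot area as well as cost.

- For cost, test four twofold dilutions in 30 to 40 µl per well, or use half-area plates. Choose a concentration on the plateau for both count and area, and reserve one lot.
- For imaging, subsample your existing data to find the fewest fields that preserve Z′. Try 20×, one plane and two channels, checking that spots remain resolved.
- For drift, fix the cell passage range, confluence, temperature and exposure, and stagger additions so every well gets ten minutes. Normalise to stimulated vehicle wells spread across each plate, with spots per cell as the primary readout.

A Z′ of 0.5 is workable, but yours only measures detection of secretion. Add a known inhibitor such as BAPTA-AM and, if area matters, an actin perturbation such as cytochalasin. The library fits on about eight plates, so run it twice on different days and flag cell loss and fluorescent compounds.

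Confirm hits by dose response, then without live antibody, using supernatant VWF ELISA or live imaging. Compounds that slow emptying, such as actin inhibitors, can combine with the antibody to trap VWF and make granules fuse into already open ones. That could give larger or fewer spots, and normalising to vehicle wells won't remove it.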